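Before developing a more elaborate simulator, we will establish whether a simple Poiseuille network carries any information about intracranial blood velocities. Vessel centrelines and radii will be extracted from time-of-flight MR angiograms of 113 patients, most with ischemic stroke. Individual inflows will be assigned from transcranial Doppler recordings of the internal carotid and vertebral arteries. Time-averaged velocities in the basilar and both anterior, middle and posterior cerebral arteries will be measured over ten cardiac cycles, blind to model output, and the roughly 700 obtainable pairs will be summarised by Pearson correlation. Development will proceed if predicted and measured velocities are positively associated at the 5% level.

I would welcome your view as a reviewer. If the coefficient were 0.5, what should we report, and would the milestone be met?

Yes, the milestone would be met. Report a moderate positive association between predicted and measured velocities (r = 0.5, about a quarter of the variance), with a scatter plot labelled by artery and a confidence interval bootstrapped by patient.

Arteries from one patient share inflows and physiology, so treating 700 pairs as independent overstates precision. However, that cannot plausibly change your decision. Even counting only 113 independent observations gives a t statistic of about 6, a p value far below 0.001 and a rough 95% interval of 0.35 to 0.63. The effective sample would have to shrink to about 15 before significance was lost.

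The pooled coefficient includes the model's ability to reproduce typical differences between arteries and to carry measured inflows downstream. Both count towards the modest question you have set, which is whether its output carries any information about velocities. Describe the result as an association across vessels and patients, since correlation does not measure the accuracy of individual predictions, and proceed with development.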